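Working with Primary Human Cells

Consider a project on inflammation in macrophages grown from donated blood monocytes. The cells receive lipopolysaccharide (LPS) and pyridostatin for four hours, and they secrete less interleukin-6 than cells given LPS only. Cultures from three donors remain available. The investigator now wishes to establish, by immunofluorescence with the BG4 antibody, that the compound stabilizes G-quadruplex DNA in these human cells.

Stabilization should be tested in resting cells. Reproducing the secretion assay on coverslips is unreliable because LPS, when it accompanies or precedes pyridostatin, can abolish the gain in BG4 fluorescence. Co-treated cultures may thus show strong cytokine suppression alongside apparently unchanged nuclei.

First, confirm that the working concentration preserves viability with LPS present, since the combination can be more toxic than the ligand. Next, split each donor's cells between vehicle and pyridostatin, omitting LPS from both and retaining the functional concentration and four-hour exposure. Fix, stain and quantify individual nuclei. For each donor, express mean treated intensity as a multiple of mean vehicle intensity. Values consistently greater than one support stabilization, although they establish neither its persistence during activation nor its responsibility for the fall in interleukin-6.

Knowledge of this interaction rests on a single mouse macrophage line, and human cells may differ. A pilot should therefore also include LPS alone and the combination. If the rise appears only in resting cells, the flat stimulated comparison is no reason to call the ligand inactive.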